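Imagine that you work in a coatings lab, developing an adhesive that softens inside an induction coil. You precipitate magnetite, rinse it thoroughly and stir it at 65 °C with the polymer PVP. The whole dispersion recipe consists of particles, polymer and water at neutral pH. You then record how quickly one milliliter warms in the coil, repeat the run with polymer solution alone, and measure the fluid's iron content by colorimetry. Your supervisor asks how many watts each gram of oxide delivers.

Before we divide anything, let us ask whether the iron we measured is the iron that heats. When would it not be? The case to remember is a ferrofluid stabilized in warm, concentrated citric acid. The acid can strip iron from the particles, leaving complexes and fragments smaller than about three nanometers. Your color assay counts them all, but they give almost no heat, and the particles can look half as good as they are. There you would work out the magnetic mass from the final fluid's spontaneous magnetization.

Now look at our recipe. We have rinsed particles, a polymer and neutral water. The temperature sounds familiar, but the etching agent is missing. So the iron assay is a sound measure of our particles, and we carry on in the usual way.

Start with the slope of temperature against time, just after the field comes on. Take away the slope for the polymer solution, because the coil can warm a sample that has no particles in it. Correct for heat escaping from the tube. Then multiply by the heat capacity of the sample, which for one milliliter of dilute aqueous fluid is about 4.2 joules per kelvin. You now have watts.

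For the grams, take your iron concentration in milligrams per milliliter, multiply by the one milliliter you heated, and divide by a thousand. That is grams of iron. Your supervisor asked about oxide, which is roughly seventy percent iron, so divide that mass by 0.70. Watts over grams of oxide is your specific loss power.

When you hand it in, say how you obtained the mass, and write the field amplitude and frequency beside the number. Without those, nobody can compare your particles with anyone else's.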